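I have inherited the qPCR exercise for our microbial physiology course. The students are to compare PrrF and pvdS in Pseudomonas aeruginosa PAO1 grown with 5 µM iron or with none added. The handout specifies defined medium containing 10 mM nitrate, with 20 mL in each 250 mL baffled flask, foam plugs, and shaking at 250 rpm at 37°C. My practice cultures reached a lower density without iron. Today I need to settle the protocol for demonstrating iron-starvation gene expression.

The nitrate makes me pause. When this organism respires nitrate without oxygen, leaving out iron can almost stop growth while PrrF and pvdS hardly move. The suspected reason is that this metabolism needs so much iron that deprived cells cannot respond. For such cultures I would keep the iron and add calprotectin, a protein that binds Fe(II).

But these are shallow cultures shaken hard under foam plugs. They are aerobic, and nitrate in the recipe does not change that. Omission induces the response well in air, so I will keep the handout's design.

First, I will acid-wash the flasks and rinse them in ultrapure water, since stray iron is the likeliest thing to weaken the contrast.

Second, I will make one batch of medium without iron, divide it, and bring one half to 5 µM. All the other metals will stay equal.

Third, I will wash cells from three independent precultures and start each in both media at OD600 0.05.

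Fourth, I will shake them as specified, follow their density, and harvest while both arms are still growing, before they become dense enough to run short of oxygen. The samples will go straight into RNA stabilizer.

Fifth, I will extract the RNA, treat it with DNase, and run RT-qPCR for PrrF, pvdS, and a reference transcript that I have confirmed is stable. Controls without reverse transcriptase will reveal leftover DNA.

Finally, I will subtract the reference Ct from each target Ct, then subtract the replete value from the low-iron value to get ΔΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt).

I expect both transcripts to rise, and pyoverdine fluorescence should offer a handy second check. Reports on the anaerobic problem are mixed, and any iron protocol deserves a local test, so I will confirm induction once before the class. The students can simply leave the iron out.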